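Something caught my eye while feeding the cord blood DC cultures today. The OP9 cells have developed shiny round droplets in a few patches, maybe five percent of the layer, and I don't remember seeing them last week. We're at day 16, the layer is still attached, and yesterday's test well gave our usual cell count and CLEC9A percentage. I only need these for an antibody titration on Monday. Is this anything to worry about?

No, carry on with Monday's titration. Those droplets are almost certainly lipid, because OP9 cells readily turn into adipocytes once they've been confluent for a while. A few patches at day 16 are ordinary, and with an attached layer and your usual count and CLEC9A percentage, the culture is doing its job.

Keep feeding as normal, adding medium gently down the wall, since older layers peel more easily. There's no need to move the cells onto fresh feeders, even if the patches spread a little. If the layer does start lifting before Monday, just collect it along with the medium so you don't lose trapped DCs.

On the day, harvest by gentle pipetting and pass the cells through a 70 µm strainer. Fatty OP9 cells can be autofluorescent and have high side scatter, so gate on live, single, human CD45+ cells. Pool the wells so that every dilution sees the same mixture, add Fc block, and keep cell number and staining volume constant. Six to eight twofold dilutions, starting at twice the recommended amount, will usually cover the range. Choose the lowest concentration that gives near-maximal stain index.

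For future cultures, keep splitting your OP9 maintenance flasks before they exceed about 80% confluence. An earlier passage is only worth thawing if droplets appear in those flasks, or cocultures turn fatty early and DC yields fall.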